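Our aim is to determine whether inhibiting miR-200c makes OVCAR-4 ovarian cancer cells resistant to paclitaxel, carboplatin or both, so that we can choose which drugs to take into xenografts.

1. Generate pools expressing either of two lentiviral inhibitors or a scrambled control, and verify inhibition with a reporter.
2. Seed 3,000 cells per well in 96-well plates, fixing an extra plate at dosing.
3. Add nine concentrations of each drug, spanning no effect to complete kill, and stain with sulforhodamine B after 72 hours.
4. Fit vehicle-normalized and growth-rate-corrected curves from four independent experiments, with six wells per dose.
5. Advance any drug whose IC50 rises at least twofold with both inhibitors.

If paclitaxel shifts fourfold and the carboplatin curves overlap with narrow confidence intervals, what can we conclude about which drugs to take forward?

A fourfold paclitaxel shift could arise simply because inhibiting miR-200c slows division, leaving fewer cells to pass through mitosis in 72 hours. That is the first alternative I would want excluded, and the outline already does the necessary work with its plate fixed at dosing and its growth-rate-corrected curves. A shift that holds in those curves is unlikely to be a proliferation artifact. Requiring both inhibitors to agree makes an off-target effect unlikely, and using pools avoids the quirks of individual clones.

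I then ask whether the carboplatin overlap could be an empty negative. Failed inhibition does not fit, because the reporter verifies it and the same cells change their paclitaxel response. But is 72 hours long enough for a difference in survival to show? Carboplatin forms DNA adducts slowly, and damaged cells can stay arrested and attached for days before dying. Sulforhodamine B stains their protein whether they are doomed or about to recover, so pools with very different fates could give the same early curve. Complete kill at the top doses says little about delayed death at lower ones. Narrow intervals only make the early measurement precise, and the paclitaxel shift shows only that the timing suits paclitaxel.

I would conclude that inhibition confers paclitaxel resistance in culture and that no carboplatin difference was detected at 72 hours. Substantial carboplatin resistance could still be hidden.

I would advance paclitaxel and hold the carboplatin decision until we have repeated the assay with a 120-hour exposure, extending the doses downward and seeding so that untreated wells keep growing throughout. Carboplatin goes forward if both inhibitors then give a twofold shift, and is left out if those curves overlap too.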